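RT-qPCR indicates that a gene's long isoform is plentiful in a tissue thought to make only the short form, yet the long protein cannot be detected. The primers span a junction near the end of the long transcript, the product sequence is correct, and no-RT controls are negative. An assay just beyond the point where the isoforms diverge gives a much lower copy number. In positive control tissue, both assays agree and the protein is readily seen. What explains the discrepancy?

Most likely, the tissue makes a separate transcript from an internal promoter between your two assays. It would contain your distal junction, giving an identical product, but lack the upstream exons, explaining both the low count near the divergence and the missing long protein. Agreement in the control tissue argues against unequal assay efficiency and fits the promoter being silent there.

Less likely explanations are splicing that skips the upstream assay site, 3′ bias from degraded RNA with oligo(dT) priming, or a circular RNA containing the distal exons.

I would test in this order:

1. Check RNA integrity and repeat both assays on random-primed cDNA from intact RNA. If the gap closes, it was 3′ bias.
2. Inspect public stranded RNA-seq and CAGE data, or place four to six assays along the transcript in both tissues. A sustained step up suggests an internal start, whereas a local dip suggests skipping. Look beside any antisense lncRNA promoter within the gene, since it may fire both ways, making a sense RNA whose unannotated first exon splices onto your distal exons.
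3. Run 5′ RACE from just downstream of the step, then confirm any new first exon by RT-PCR and sequencing.
4. If that is inconclusive, size the RNA on a northern blot with a 3′ probe, and test RNase R resistance for a circle.

Check your antibody's epitope too. This transcript may be non-coding, but any smaller protein from it would need a C-terminal antibody and a gel that retains it. Meanwhile, use the upstream assay as your better estimate of the long isoform, provided it spans a splice junction and its forward primer lies upstream of the suspected promoter.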